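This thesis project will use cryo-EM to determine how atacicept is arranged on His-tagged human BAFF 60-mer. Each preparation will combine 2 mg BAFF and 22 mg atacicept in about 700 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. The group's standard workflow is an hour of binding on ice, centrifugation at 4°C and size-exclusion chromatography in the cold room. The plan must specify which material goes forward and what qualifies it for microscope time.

We will purify the complex from the cold pellet, redissolved at room temperature, and move the chromatography out of the cold room. At about 3 mg/ml BAFF and 30 mg/ml atacicept, the mixture precipitates heavily on ice. Loading the supernatant in the standard way would yield free atacicept and few or no coated cages.

**Recovery.** The proteins will be mixed in the stated amounts, held on ice for one hour and centrifuged at 4°C. A large pellet will be treated as the expected intermediate, since this precipitate is not irreversibly crosslinked. We will remove and retain the supernatant, then dissolve the pellet in the binding buffer at room temperature. The precipitate returns on cooling, so the dissolved sample will be handled and transported without ice.

**Purification.** A Superdex 200 Increase 10/30 column will be equilibrated in the same buffer and run at 0.6 ml/min at room temperature. We will collect the early peak preceding free atacicept. With no published yield assumed, we will measure recovery from the first batch and use it to budget protein for later ones. The retained supernatant will be discarded only after complex has been found.

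**Screening.** Elution position alone will not qualify a fraction, because single complexes and aggregates can both emerge early. Each candidate fraction will be diluted to 20 µg/ml, and 2.5 µl will be applied to a grid and stained with 2% (w/v) uranyl formate. BAFF without atacicept will be imaged in the same session. We will compare particle diameters, expecting roughly 220 Å for bare cages and 340 Å for coated ones.

**Decision.** Fractions dominated by separate, intact, coated cages will be pooled and kept at room temperature until plunging, with the blotting chamber also set to room temperature. Those fractions will go forward to vitrification trials and data collection.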